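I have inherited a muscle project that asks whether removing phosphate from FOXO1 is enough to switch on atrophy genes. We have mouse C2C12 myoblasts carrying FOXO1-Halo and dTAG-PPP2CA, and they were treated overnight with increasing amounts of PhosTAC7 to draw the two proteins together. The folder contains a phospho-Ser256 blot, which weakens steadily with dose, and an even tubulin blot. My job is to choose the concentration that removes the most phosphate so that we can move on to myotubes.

I should measure total FOXO1-Halo and test for dependence on active enzyme before choosing any dose. Chloroalkane bridges such as PhosTAC7 can deplete a Halo-tagged protein without detectably dephosphorylating it, which would give exactly this blot. Even tubulin only tells me that the lanes were loaded equally. TFEB-Halo is prone to such loss, but other substrates reportedly respond properly, so I have to find out for FOXO1.

First, I need three lines expressing the target, with active dTAG-PPP2CA, the inactive H118Q version or dTAG alone. The mutant can express poorly, so I will adjust transduction until the levels match.

Each line then gets vehicle and the dose series, and each lane gets two scores. Abundance is the entire FOXO1-Halo signal divided by tubulin. Phosphorylation is phospho-Ser256 divided by total FOXO1-Halo. Lysate treated with lambda phosphatase will show whether this protein has a useful mobility shift.

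I will believe a shift or a falling ratio only if it needs both compound and active enzyme. If the total band fades in all three lines, the compound is depleting my target.

Should I find loss alone, I will keep PPP2CA and change to bromoTAG and dTAG, joined by non-covalent BDPIC. That pairing lets the same enzyme dephosphorylate TFEB rapidly, although it needs fresh validation here. I would begin at 100 nM for two hours and then vary time and dose, without presuming that high doses fail.

Next I will confirm the bridge by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading ligand for either tag. I will also wash out BDPIC and look for recovery over roughly one to four hours.

Finally, I must repeat this at endogenous expression, where the effect may shrink, and measure the atrophy transcripts directly. A convincing blot will not tell me whether those genes respond.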